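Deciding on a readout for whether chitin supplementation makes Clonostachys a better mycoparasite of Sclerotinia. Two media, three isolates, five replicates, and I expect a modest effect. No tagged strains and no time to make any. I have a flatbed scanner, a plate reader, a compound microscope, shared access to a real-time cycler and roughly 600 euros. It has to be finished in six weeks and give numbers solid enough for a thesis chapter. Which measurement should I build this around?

Build it around qPCR of Sclerotinia DNA remaining after attack, and measure Clonostachys DNA in the same extracts. It separates the two fungi without tags, whereas scanned overgrowth could simply reflect Clonostachys growing better on chitin, and may miss denser or buried growth within the same area.

Grow Sclerotinia on cellophane over each medium, apply a fixed dose of conidia (about 100,000 per plate), and harvest everything within the Sclerotinia colony's outline, down to the cellophane. Weigh and homogenise it, then extract a weighed portion. Include Sclerotinia alone on both media, and express each host result relative to its own medium's control. That makes 40 extractions. With CTAB, SYBR mix, published species-specific primers and duplicate wells, two runs of the experiment should fit your budget.

Use the first two weeks to check primer efficiency, confirm that neither assay amplifies the other fungus, and pick a harvest time, trying days 4, 7 and 10, when roughly half the host signal is gone. Spike samples with a fixed amount of foreign DNA before extraction, because variable recovery could swamp a modest effect. Run the experiment twice in weeks 3 to 5, convert to copies per colony with standard curves, and analyse log quantities with medium, isolate and run as factors. Extra Clonostachys DNA could come from spores or feeding on chitin, so it supports better parasitism only if the host also declines.

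Dead hyphae can retain DNA, so also score Sclerotinia regrowth on fresh PDA from ten plugs per plate, using parallel plates. Make that your main readout if pilot replicates scatter by much more than half a cycle. Sclerotial viability is closer to field use, but I'd choose it only if you already have several hundred sclerotia.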